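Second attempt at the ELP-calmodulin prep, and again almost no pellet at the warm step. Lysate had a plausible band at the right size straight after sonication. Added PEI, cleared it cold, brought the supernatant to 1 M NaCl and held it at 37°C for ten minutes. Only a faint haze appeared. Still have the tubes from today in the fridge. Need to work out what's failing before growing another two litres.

I suspect the PEI pulled down your fusion, because calmodulin is very acidic. Run today's lysate, PEI pellet and cleared supernatant on a gel at matched proportions.

1. If it's in the pellet, extract with cold buffer containing 1 M NaCl, spin cold and cycle the extract. Next time, replace PEI with nuclease.
2. If it's in the supernatant, calmodulin's charge or low concentration has probably raised the transition temperature. Try aliquots at 2 to 3 M NaCl and 37 to 42°C, keeping the centrifuge warm. Real ELP haze clears on ice.
3. If it's scarce everywhere, check expression by blotting or against uninduced cells, as that band may be a host protein.

If cycling still fails, calcium-dependent binding to phenyl Sepharose with EGTA elution is a good fallback.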